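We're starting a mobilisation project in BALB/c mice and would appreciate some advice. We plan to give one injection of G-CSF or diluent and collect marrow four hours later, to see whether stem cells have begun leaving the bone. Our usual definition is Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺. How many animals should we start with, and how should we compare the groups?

Your definition requires CD201, and CD201 is reduced four hours after G-CSF. A lower count could therefore resemble mobilisation even if the cells stayed put. After LPS, requiring this marker produces an apparent depletion despite a steady conventional count. That steadiness is established for young adult wild-type C57BL/6 mice four hours after 35 μg intraperitoneally, so you must measure what happens with your strain and stimulus.

Use at least four mice per group, with Sca-1 and CD201 in the same tube. Calculate cells per femur three ways:

1. Use the conventional Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate.
2. Add a CD201⁺ requirement.
3. Use CD201 in place of Sca-1.

For each, divide the G-CSF mean by the diluent mean. Also record CD201⁺ frequency, number and intensity inside the first gate.

This reveals whether gating changes your answer, without identifying the correct gate. Shared markers could bias all three, but if the ratios match, keep your usual definition for phenotypic counts. If they diverge, publish all three and test any gate-dependent conclusion by transplantation.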